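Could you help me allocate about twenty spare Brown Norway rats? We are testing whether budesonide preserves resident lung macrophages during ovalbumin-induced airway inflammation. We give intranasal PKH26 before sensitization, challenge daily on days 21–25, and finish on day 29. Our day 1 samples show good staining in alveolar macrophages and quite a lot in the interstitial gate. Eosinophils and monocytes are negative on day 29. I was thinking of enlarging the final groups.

I would put those rats into days 22 and 25. In mice, allergen challenge can leave dendritic cells temporarily carrying PKH26 without any signal in monocytes or granulocytes. Samples from days 1 and 29 could therefore both look reassuring while missing a period when dye does not identify resident macrophages. The mouse evidence is narrow, so you need to measure the effect in rats.

On each date, harvest four labeled, ovalbumin-challenged rats, four labeled saline controls and one challenged rat that never received dye. The last sets your autofluorescence cutoff. This uses eighteen animals. Shift the dates if macrophage turnover is greatest at another time in your model, but keep both, because a brief signal is easily missed. If uptake appears, check budesonide-treated rats too before attributing differences to preservation.

Use the same rat-validated antibodies throughout. Resolve dendritic cells, alveolar and interstitial macrophages, monocytes, neutrophils and eosinophils before anyone opens the PKH26 plot. Low CD68, or CD64 with MerTK, provides the dendritic cell separation in mice, but verify your equivalents. CD11c, CD11b and MHCII overlap too much to suffice.

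For every gate, give the absolute labeled count and calculate labeled cells over total cells. A contracting dendritic cell population can change the percentage without adding any labeled cells.

Keep your day 1 interstitial result. Nasal dosing can stain cells in that gate, although some may be misclassified alveolar macrophages. Calculate a starting fraction for each compartment and compare later values with it. If numbers climb while the fraction holds, test for proliferation with Ki67. If it drops, consider both recruitment and dilution of the dye.

You can be reasonably satisfied if all non-macrophage gates remain close to controls during challenge. Should dendritic cells become positive, repeat the treatment comparison with a stricter macrophage gate and obtain independent support for residency.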